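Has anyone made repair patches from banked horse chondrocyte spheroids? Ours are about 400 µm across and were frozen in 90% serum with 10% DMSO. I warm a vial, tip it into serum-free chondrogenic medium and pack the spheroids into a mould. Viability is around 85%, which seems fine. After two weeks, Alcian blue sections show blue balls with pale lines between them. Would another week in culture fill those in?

Don't count on it. Going straight into serum-free medium can kill the outermost cells, and those surfaces become your joints, which stay poor in glycosaminoglycan. Your viability cannot exclude this: a 400 µm sphere with its outer 10 µm dead is still 0.95³, or about 86%, alive.

Thaw another vial at 37 °C and take out the DMSO while protein stays high. Using warm solutions, wash each 1 mL in 10 mL of DMSO-free medium with 90% serum. Soak for five minutes in 50% serum and five in 10%, then wash and resuspend in serum-free chondrogenic medium. Fuse at 2% oxygen, because 20% also gives pale joints.

The suspected cause is a sudden fall in oncotic pressure, the osmotic pressure of proteins. That is unproven and the evidence is thin, so check it in your horse cells. Compare stepwise-washed, directly diluted and never-frozen spheroids, matched for donor, age and oxygen. Locate dead cells by confocal live/dead imaging with an ethanol-killed control, then examine the joints and Alcian blue-positive area at day fourteen.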